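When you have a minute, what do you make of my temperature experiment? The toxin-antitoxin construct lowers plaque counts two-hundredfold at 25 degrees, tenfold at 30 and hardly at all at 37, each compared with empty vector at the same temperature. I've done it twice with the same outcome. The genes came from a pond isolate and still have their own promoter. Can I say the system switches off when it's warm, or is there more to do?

You can say the plating effect is temperature dependent, but not yet "switches off". Even reproducible counts can hide protection, since plaques may still form when infections yield fewer progeny.

First measure phage multiplication in liquid on both strains at each temperature. Infect at 0.001 to 0.01 phage per cell, sample after the control amplifies a hundredfold but before it plateaus, and titer on defense-free cells. Reproducibly lower yield than empty vector at 37 means defense persists.

If protection fades there too, expression could fall, the proteins could be heat sensitive, or the phage could outrun the defense.

1. Run a third replicate, adding another sensitive phage if possible. If that one is blocked at 37, the system still works when warm.
2. Compare transcript and protein levels at 25 and 37, using RT-qPCR and a functional tagged construct.
3. Try an inducible promoter. Restored protection at 37 suggests expression was limiting.
4. Induce the toxin alone at both temperatures. Toxicity at both points toward failed triggering or insufficient expression.

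I'd also check plasmid retention at 37 by plating with and without antibiotic, since loss would mimic your result.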